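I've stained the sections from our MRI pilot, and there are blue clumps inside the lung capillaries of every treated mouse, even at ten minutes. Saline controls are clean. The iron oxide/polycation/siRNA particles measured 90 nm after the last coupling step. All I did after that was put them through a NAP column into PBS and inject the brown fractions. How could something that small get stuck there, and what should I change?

They most likely aggregated on the column as you moved them into PBS. Salt screens the charge keeping them apart, phosphate can bridge polycations, and resin contact may contribute. The resulting clumps lodge in the first capillary bed after the tail vein. Your 90 nm reading predates that step.

Run DLS before and after the column, including after your usual wait before injection. If the size jumps, pass the pooled fractions through a 0.22 µm PVDF filter, aiming for one population with a PDI below 0.3. Most material should pass, but measure the filtrate's iron and dose from that. If losses are high or clumps return, equilibrate and elute with 5% glucose, optionally with 10 mM HEPES at pH 7.4. Inject slowly, and always size the actual dose.

If they stay small in PBS, mix some with mouse plasma and washed red cells separately and check under a microscope, since cationic particles can clump in blood. In that case, reduce the polycation or add PEG. Check lungs from two mice at ten minutes before imaging again.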